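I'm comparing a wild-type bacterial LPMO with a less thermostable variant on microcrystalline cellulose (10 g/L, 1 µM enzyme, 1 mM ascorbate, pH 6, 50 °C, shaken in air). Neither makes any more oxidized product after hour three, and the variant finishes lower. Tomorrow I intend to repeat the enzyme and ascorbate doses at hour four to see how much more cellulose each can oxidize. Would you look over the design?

Separate those two additions. Your enzymes may be inactivated before the first ascorbate dose is used up, so new protein could be all they need. Doubling up on reductant probably raises peroxide levels and can cut the yield, perhaps especially for your fragile variant.

For each protein, run stalled aliquots with 1 µM fresh copper-loaded LPMO, with 1 mM ascorbate, with the pair, and with neither. Quantify products after roughly 20 hours, accounting for dilution. Decide separately for each protein, keeping the second ascorbate dose only where the pair surpasses LPMO alone.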